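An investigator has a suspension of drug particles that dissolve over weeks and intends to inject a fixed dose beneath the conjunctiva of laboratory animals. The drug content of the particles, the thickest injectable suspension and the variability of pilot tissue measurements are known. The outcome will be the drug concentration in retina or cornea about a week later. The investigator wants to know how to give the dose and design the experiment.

Drug measured inside the eye is only the portion that escaped being carried away from the injection site. Suppose a depot of mass D holds the surrounding fluid near solubility S over an area A. It loses drug inward at rate pAS and to conjunctival vessels and lymphatics at rate qAS, where p and q are transfer coefficients. Its lifetime is then about D/[(p + q)AS]. Looking only at pAS favors a big bleb, but increasing A also shortens the supply. This model is untested, yet it suggests why small, concentrated injections can give severalfold higher levels a week later.

1. Minimize volume first. Since D equals volume × solids concentration × drug fraction, the minimum volume is D/(maximum injectable solids × drug fraction). Use the nearest reproducible volume, and assay the needle's output for settling and dead-space losses.

2. Inject toward the back for retina or the front for cornea, noting any backflow.

3. Include a dilute arm with the same drug and excipient masses, adding saline alone.

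4. Tentatively allow for a 3- to 20-fold benefit across a 20- to 100-fold volume range. A ratio R becomes a difference ln R on the natural-log scale, where the pilot standard deviation is s. Each group therefore needs about 1 + 16(s/ln R)² animals for 80% power at two-sided 5% significance.

5. Choose a quantification limit that covers the dilute arm, allowing for lower levels in bigger eyes, and measure active metabolites. Melanin-binding drugs require pigmented animals and retina separated from the much richer choroid and pigment epithelium.

6. Measure residual depot at early and late times. An initial gap points to backflow or underdosing, and a widening gap points to clearance.

The evidence is slight and fixes neither a best volume nor a scaling rule. Solutions, early peaks, polymer-controlled release and other routes may behave differently.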